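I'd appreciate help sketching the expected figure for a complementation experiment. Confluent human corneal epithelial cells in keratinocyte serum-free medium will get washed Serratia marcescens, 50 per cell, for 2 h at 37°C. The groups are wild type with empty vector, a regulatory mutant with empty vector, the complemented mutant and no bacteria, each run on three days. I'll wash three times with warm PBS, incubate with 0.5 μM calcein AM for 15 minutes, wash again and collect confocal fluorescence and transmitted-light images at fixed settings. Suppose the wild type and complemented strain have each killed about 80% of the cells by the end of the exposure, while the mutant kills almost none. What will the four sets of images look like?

Let's start with what makes a cell green. Calcein AM enters, esterases convert it to fluorescent calcein, and an intact membrane keeps it inside. We are comparing infected with uninfected wells, so we should ask whether bacteria change that signal independently of killing. They might consume some dye, or stressed survivors might load less or leak more. But we wash away most bacteria before staining, and Gram-negative cells generally load calcein AM poorly. To mimic 80% killing, living cells would have to fall almost to background, whereas modest dimming is much more likely. The mutant wells also receive the same inoculum, giving us a check on bacterial presence alone.

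Next we have the washes. They are identical across groups, but their effect won't cancel, because damaged cells detach more readily than healthy ones. We could therefore underestimate killing if we divided green cells by the cells still attached. For our images, however, a dead cell leaves a dark patch whether it stays or goes. Losing a few survivors would slightly exaggerate the contrast without changing the pattern, and transmitted light will distinguish bare surface from attached dead cells.

So we draw two bright panels and two mostly dark ones. The no-bacteria and empty-vector mutant wells show confluent, green monolayers with normal morphology in transmitted light. The empty-vector wild type and complemented mutant show scattered green survivors, roughly a fifth of the control number per field or somewhat fewer. Their transmitted-light images show rounded, blebbed or collapsed cells that mostly lack fluorescence, with gaps wherever cells have washed off. The complemented panel should look like the wild-type panel.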